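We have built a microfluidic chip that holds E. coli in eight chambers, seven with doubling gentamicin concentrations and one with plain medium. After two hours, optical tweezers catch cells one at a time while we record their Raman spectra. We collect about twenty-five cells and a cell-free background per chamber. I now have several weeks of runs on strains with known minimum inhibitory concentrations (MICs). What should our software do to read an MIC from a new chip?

Have the software decide about each trapped cell before it summarises a chamber. Trapping does not remove the biological difficulty: close to the MIC, gentamicin can raise nucleic-acid bands and lower protein bands in some cells, do the opposite in others, and leave many unaltered. If equal numbers move equally far each way, the chamber average shows nothing. A linear model is also poorly suited, since it would need to mark both ends of an axis as affected while sparing the centre.

First, remove the background, crop to 650–1750 cm⁻¹ and normalise. Subtract the mean of the plain-medium cells from every cell on that chip, including the controls themselves. Strain and day must match, and the cell-free spectrum cannot serve as this control.

Next, plot histograms of the leading principal component scores of your archived differences. Look for spread in both directions involving bands such as 783 and 1443 cm⁻¹. Do not let an outlier filter discard those tails as bad catches.

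Build the training set from susceptible strains, marking control cells "no effect" and all cells at or above the MIC "effect". Set aside weaker doses and resistant strains. Train a support vector machine on the complete difference spectra with the kernel exp(−γ‖d−d′‖²), where d and d′ are two such spectra. Select γ and the cost using training folds only.

On a new chip, classify every treated cell and give each chamber its majority label. The dose at which that label switches to "effect" is your MIC estimate, although the chamber just below may waver. Subsample treated and control cells to learn how many catches give a steady answer.

Support for this analysis is narrow and may not carry over to your optics. Test it on entire unseen days and, ideally, strains, with chamber averaging as a comparator. Resistant strains should return "no effect" below their MICs.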